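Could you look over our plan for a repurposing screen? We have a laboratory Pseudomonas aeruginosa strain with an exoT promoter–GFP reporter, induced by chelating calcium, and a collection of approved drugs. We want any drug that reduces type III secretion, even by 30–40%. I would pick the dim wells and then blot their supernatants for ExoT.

Assay the supernatant for every drug, using an ExoT immunoassay or a validated effector–enzyme fusion. GFP responds to blocked secretion through feedback, so your modest inhibitors may stay bright at any sensible cutoff. In Yersinia, limited evidence suggests that such feedback needs about 70% inhibition. Pseudomonas is regulated differently, so trust GFP as a filter only if it tracks gels across an inhibitor titration that includes partial blocks.

Using density-corrected secretion signals and a secretion-null control, calculate inhibition as 1 − (drug − null)/(vehicle − null). Pursue reproducible, nontoxic hits regardless of GFP.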